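Find no clots in a rat's brain a day after injecting them, and you might decide that the injection missed. But small fibrin clots can lodge in vessels and then be cleared within that day, by a route nobody has established.

Likewise, a next-day MRI scan can suggest that manganese injected into mouse cortex barely reached a brainstem target. That target may have brightened within hours and then faded, probably as removal outran delivery. In both cases, something that came and went resembles something that never came.

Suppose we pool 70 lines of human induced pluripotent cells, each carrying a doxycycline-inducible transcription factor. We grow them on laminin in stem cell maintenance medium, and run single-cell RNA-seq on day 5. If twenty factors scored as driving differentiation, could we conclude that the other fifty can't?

Again we would be interpreting an absence after days without looking. Differentiating cells stand where the clots and manganese stood, although what might remove them is death or overgrowth by their neighbours. If so, our fifty negatives would include some of the most effective factors. We could say only that they didn't score on day 5.

In mouse ES cells in serum plus LIF, this loss is established. Potent factors reshape the transcriptome in 12–24 hours, and their cells then decline through slower division and death. Waiting even three days loses strong hits, so the first harvest belongs at about 24 hours. For human cells, that is a suspicion to test. Induce several strong, weak and underrepresented factors separately, and measure markers, cell numbers and death at 12, 24, 48 and 72 hours. Early marker changes followed by falling numbers relative to controls would support it. Then repeat the pool at the earliest clear response.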